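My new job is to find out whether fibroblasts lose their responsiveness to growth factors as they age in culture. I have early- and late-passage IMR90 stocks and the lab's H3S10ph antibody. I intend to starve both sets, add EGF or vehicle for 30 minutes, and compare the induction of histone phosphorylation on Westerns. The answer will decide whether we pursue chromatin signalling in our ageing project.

The natural first move is to compare H3S10ph fold changes using the antibody on our shelf. That could give me two flat results and a false impression that passage makes no difference. In starved IMR90, the detectable 30-minute response to EGF lies on tails dimethylated at lysine 9, where at least one conventional antibody, Active Motif 39253, cannot bind.

I therefore need an H3K9me2S10ph antibody too, while keeping ours for S10ph alone. I'll verify both against spots of unmodified, K9me2, S10ph and K9me2S10ph peptides. Because laboratories report differing results, I'll check what each antibody sees at each passage, using the same replicate vehicle and EGF lysates for both. Wherever only the dual mark goes up, our usual probe is overlooking a response.

Mitotic cells can swamp these signals, so I'll confirm that cell cycle profiles match across the cultures being compared. Each mark gets normalized to loading and then to its own vehicle mean at that passage. I'll base the ageing decision on early-versus-late induction of both marks.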